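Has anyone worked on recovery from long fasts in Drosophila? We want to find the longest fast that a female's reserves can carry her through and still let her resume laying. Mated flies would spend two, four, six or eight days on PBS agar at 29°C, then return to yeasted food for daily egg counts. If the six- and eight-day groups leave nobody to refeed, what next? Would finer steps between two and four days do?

Finer steps would locate a limit more precisely without telling you what sets it. You are attributing that limit to one shortage, although the treatment changes the animal's whole intake. In any such design, something other than the intended shortage may be what proves fatal.

Besides having no calories, your flies would get mostly sodium chloride and no trace metals. Survival on PBS can fall days short of what reserves allow, so you might declare a fast unsustainable when the same females could get through it on another medium. You would also never test recovery from the later state, after about day five, when oenocytes are losing their accumulated lipid and small droplets appear in the fat body beside them.

Keep your long time points and switch to 2% agar made with just the buffer, salts and trace metals of the defined holidic diet. This stretches survival to as much as ten days or so at 29°C. Evidence is thin, the explanation is unknown, and day eight may still be sparse, so pilot your strain against PBS and water agar. Because the buffer's acetic acid contributes about 10 kcal/L, include a version without it at matched pH, which should retain most of the benefit. Then size each refeeding group from the mineral medium's survival curve.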